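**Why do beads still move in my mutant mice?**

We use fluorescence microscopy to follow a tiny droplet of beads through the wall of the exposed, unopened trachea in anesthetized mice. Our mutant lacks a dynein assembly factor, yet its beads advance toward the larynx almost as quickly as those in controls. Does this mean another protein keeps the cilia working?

You risk crediting cilia with transport caused by exhalation. Quiet breathing can maintain around 80% of normal clearance despite immotile cilia. It adds little in healthy airways, so background subtraction fails.

Euthanize mutants and controls, immediately add beads, and film with the body horizontal and the trachea at 37°C. Divide mutant by control net bead speed, counting stationary beads too. Normal transport should largely continue, while immotile cilia should leave beads stalled. Results across labs are inconsistent, so confirm both expectations on your microscope with normal and known immotile mice.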